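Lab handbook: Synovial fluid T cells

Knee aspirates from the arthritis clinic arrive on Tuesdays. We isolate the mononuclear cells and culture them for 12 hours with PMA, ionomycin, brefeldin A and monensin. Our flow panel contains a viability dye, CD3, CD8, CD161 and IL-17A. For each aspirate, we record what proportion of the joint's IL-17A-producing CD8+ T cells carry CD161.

1. Stain viability, CD3 and CD8 first, holding back CD161. PMA/ionomycin lowers surface CD161, apparently through internalization, so staining now would miss positive cells.
2. Fix and permeabilize with Foxp3 buffers to let antibodies inside, then block Fc receptors.
3. Add anti-CD161 clone DX12 alongside anti-IL-17A in permeabilization buffer for 30 minutes at 4°C, because DX12 still binds after fixation. Wash twice in that buffer.
4. Record the result as surface plus intracellular CD161. Compare CD161+ frequencies with identically stained unstimulated cells, since evidence is limited and recovery may be partial.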